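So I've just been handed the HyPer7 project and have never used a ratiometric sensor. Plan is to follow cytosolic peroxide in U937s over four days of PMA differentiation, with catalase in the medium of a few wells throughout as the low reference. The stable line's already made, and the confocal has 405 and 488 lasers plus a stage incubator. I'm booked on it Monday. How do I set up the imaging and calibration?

Image sequentially with 488 and 405 nm excitation, collect about 505 to 550 nm for both, and report 488/405, which rises with oxidation. Calibrate with DTT and peroxide. Keep continuous catalase as an experimental condition, because it acts outside the cells and may not give you a low reference. Over days it can raise intracellular oxidants in monocyte-derived dendritic cells, possibly through increased production. U937s could go either way, so compare with PMA-only wells.

1. Use glass-bottom wells and phenol red-free medium at 37°C with 5% CO2. Poly-D-lysine helps hold undifferentiated U937s.
2. Start with a 40x objective, a pinhole of about two Airy units and 1% laser power. Leave room for the 488 signal to rise severalfold, then lock the settings.
3. Record a baseline before PMA, then image every two minutes for an hour and every 30 to 60 minutes thereafter, with autofocus. Include vehicle wells and parental cells, since autofluorescence increases with differentiation.
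4. Calibrate spare wells daily, using 5 mM DTT for the minimum and, separately, 100 to 200 µM fresh peroxide for the maximum, checking that more adds nothing. Wash out any catalase first. Resting HyPer7 is mostly reduced, so a small DTT response is normal.
5. Subtract background from each channel, calculate ratios per cell, and scale them to that day's limits.

Adding catalase acutely, at around 500 U/ml, will show the extracellular contribution. On Monday, test the peroxide response first so you can set gains without saturating.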